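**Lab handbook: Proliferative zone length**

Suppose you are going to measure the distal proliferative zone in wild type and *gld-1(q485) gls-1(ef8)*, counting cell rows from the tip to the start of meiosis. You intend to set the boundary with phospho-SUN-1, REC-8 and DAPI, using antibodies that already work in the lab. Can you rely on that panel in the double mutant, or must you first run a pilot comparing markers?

Yes, you can rely on it without a pilot. In this exact genotype, entry is known to show as abundant pSUN-1, reduced nucleoplasmic REC-8 and crescent-shaped nuclei.

1. Keep cultures at 20°C and dissect 24 hours after mid-L4, so that age differences do not confound the lengths.
2. Stain with phospho-specific anti-pSUN-1 (1:1000) and monoclonal anti-REC-8 (1:20), followed by secondaries (1:500) and DAPI. Include anti-GLH-2 (1:200) to show that antibodies reached the germ cells.
3. Leave HIM-3 out of the boundary definition. These mutant cells enter meiosis without staining for it, so the whole gonad could be mistaken for one proliferative zone.
4. Find the most distal point where nucleoplasmic REC-8 drops and crescents begin. Do not wait for REC-8 to vanish, as that would inflate the length.
5. Require an accompanying zone of pSUN-1-positive nuclei. Skip solitary positives, which could make you place the boundary too early.
6. Count the rows from the tip to that boundary by the same rule in both strains, so that the lengths are comparable, and record the markers beside each value.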